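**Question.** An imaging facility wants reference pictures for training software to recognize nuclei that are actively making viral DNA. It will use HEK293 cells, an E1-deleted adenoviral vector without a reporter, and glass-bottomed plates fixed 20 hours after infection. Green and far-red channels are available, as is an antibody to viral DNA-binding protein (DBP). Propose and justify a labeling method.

**Model answer.** Showing active synthesis calls for a precursor that cells take up, activate and incorporate. This makes the cell line part of the assay. If any of those steps rejects the precursor, a busy nucleus looks idle, however good the detection chemistry is.

The customary precursor would be ethynyl-deoxycytidine (EdC), but HEK293 cells replicate adenoviral DNA without usefully incorporating it. The restricted substrate range of their kinases is probably responsible. Replicating nuclei would be annotated as negative, and the software would learn the error.

The facility should use 5-vinyl-2′-deoxyuridine (VdU), which is known to work in this line, at 50 µM from 16 to 20 hours. Cells are fixed in 3% paraformaldehyde, quenched, permeabilized and stained for DBP in far-red. They then receive fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. By slipping between the bases, this probe reacts rapidly with a label that ordinary tetrazine dyes leave undetected. Images should enter the training set only after a pilot shows green signal at DBP compartments, above that in infected wells given the probe alone.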